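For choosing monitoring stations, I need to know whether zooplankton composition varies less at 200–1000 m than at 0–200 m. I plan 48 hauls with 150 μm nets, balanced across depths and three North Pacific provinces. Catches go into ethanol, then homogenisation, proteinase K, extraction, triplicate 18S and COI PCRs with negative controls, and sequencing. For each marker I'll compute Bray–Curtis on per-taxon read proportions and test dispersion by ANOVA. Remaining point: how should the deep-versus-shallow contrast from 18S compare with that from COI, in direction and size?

Both markers begin with the same animals. The net loses the smallest forms and damages gelatinous ones, some DNA leaches into the ethanol, and homogenisation and digestion yield an extract weighted towards biomass. These losses precede the split into two assays, so they give little reason for the markers to disagree.

At PCR, copy number and primer matching reweight the taxa. A few large or readily amplified species could then dominate the proportions and inflate Bray–Curtis distances. To manufacture the depth contrast, however, that dominance would have to be much more erratic in one zone across roughly 24 hauls. Large animals occur in both zones, and the two markers have different amplification biases. This is more likely to add scatter and alter the size of the contrast than to overturn the strong surface turnover expected among provinces with different temperatures and productivity.

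At taxon assignment, 18S merges many close relatives that COI separates, while COI misses some groups that 18S recovers. COI distances will therefore tend to be higher in both zones. A reversal would require extensive replacement of close relatives specifically at depth, which is possible but less likely in the more uniform midwater environment. Higher distances also needn't mean a larger contrast, because Bray–Curtis compresses differences as it approaches one.

The likeliest result is agreement in direction, with lower dispersion at 200–1000 m for both markers and contrasts of broadly comparable, though not identical, size. COI will probably show higher absolute dispersion. Such agreement would support wider station spacing for deep monitoring than for the upper 200 m.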